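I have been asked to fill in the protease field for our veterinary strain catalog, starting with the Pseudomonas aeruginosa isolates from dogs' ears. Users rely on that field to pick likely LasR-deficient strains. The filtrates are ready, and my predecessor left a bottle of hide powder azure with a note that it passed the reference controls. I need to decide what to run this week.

An isolate can lose most of its LasR-regulated protease activity and still digest hide normally. Passing reference controls therefore doesn't protect me from cataloging deficient strains as intact. I'll test density-matched filtrates on skim milk agar and Elastin-Congo Red, setting thresholds between known proficient and deficient controls. If both activities are low, I'll enter "reduced" regardless of any hide result. If both remain, I'll enter "intact," and I'll repeat splits. The evidence is limited and may not extend to canine isolates, so I'll run hide alongside to check.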